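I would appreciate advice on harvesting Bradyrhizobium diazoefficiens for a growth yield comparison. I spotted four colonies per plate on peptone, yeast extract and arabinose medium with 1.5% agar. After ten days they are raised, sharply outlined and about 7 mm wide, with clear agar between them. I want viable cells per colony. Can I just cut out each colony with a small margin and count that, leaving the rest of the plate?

Your medium contains 1.5% agar, which is too firm for these bacteria to swim through. Clear surroundings become a concern in soft agar, around 0.35%, where motile Bradyrhizobium can reach roughly 10⁷ CFU/ml several millimetres past the visible boundary. On your plates the cells remain in compact surface colonies, so the outline is a sound guide and your proposed harvest is appropriate.

Cut out each colony with a margin of a millimetre or two and place it in a known volume of sterile diluent, such as 1 ml. Vortex thoroughly until the growth is dispersed, since clumps lower the count. Make tenfold dilutions and plate triplicate 20 µl drops across a broad range on the first attempt. After about five days, choose a dilution with well-separated colonies.

Divide the mean count by 0.02 ml times the dilution, then multiply by the suspension volume to obtain CFU per colony. Average the colonies within each plate and use separate plates as replicates. You have no need to survey the surrounding agar.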